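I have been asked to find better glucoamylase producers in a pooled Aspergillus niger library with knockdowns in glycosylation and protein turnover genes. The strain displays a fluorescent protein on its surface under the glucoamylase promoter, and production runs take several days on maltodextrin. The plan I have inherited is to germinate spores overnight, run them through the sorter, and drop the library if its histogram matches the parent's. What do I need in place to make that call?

The sorter would see overnight germlings, while the trait I want belongs to mycelium several days old. In Trichoderma reesei with a cellulase-promoter surface reporter, a library targeting these pathways can resemble its parent as germlings despite containing hypersecretors. Protoplasts made after 72 hours on cellulose can stay fluorescent and reveal a brighter group. The cause is unsettled, and for my Aspergillus this is only a risk, so I will profile both stages.

If the germlings match the parent, I will allow about an extra week and adapt the Trichoderma recipe.

1. I will grow fresh pooled spores and a marker-matched parent for 24 hours in minimal medium with 2% glucose. Matching matters because a restored marker might itself improve growth.
2. I will transfer one-tenth volume to production medium, with maltodextrin replacing cellulose, and shake at 160 rpm for 72 hours.
3. I will digest at 30 °C in osmotically stabilized buffer, starting with 10 mg/mL lysing enzymes and 1 mg/mL cellulase, then filter. I must check that this releases protoplasts and that my reporter survives it.
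4. I will gate for size and sort the brightest singly into minimal medium with 2% glucose and 1 M sorbitol. Losses can be around two-thirds, so I will collect triple.
5. After 96 hours of gentle shaking at 28 °C, I will transfer 10 µL to potato dextrose agar.
6. I will assay glucoamylase in production flasks against the matched parent, normalized to mycelial protein, since brightness does not prove secretion.

Even in Trichoderma this has not been shown to beat random picking, so I will compare about 20 bright clones with 20 random ones. If the protoplasts also overlap with the parent, I will try a later harvest and then assay random clones. The library stays until I have seen it under production conditions.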